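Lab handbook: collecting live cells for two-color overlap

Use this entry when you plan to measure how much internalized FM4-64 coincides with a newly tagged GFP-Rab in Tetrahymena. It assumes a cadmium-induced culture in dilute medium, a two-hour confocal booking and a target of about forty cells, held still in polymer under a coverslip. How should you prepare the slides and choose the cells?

1. Label with 5 µM FM4-64 for 5 minutes, pellet, and resuspend in about 40 µl of supernatant to concentrate the cells.

2. Immobilize them by mixing 1:1 with 6% polyethylene oxide (PEO, about 900 kDa) or 6–10% poly(ethylene glycol)-polyalanine (2000–1500) diblock copolymer. Make either in 0.2% yeast extract with 0.003% iron EDTA.

3. Start a timer at mounting, image early and inspect each cell's dye channel. Write down the slide age. This step matters most, because a still cell can contain apparent multivesicular phagosomes that accumulate dye and distort overlap. Limited, qualitative observations indicate that affected cells increase with time and are especially evident in PEO. Do not count on the copolymer to prevent them.

4. Before rejecting cells, mount half a labeled culture and let half swim. At about 10, 30 and 60 minutes, and at your longest imaging time, score 30–50 cells each on the aging slide and a fresh mount. This separates time on the slide from time in dye. Do not score normal food vacuoles or posterior endosome clumps, which are no grounds for rejection.

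5. If the structures are equally common in both, look at unlabeled, uninduced and polymer-free cells, because you have not yet shown an artifact.

6. If they increase only on the aging slide, first try making new slides before affected cells become common. This avoids choosing cells by appearance.

7. If that is impractical, measure cells with few or none. Write the rule in advance, hide GFP while choosing and log rejections, so that the expected answer cannot guide you. Calculate overlap with and without affected cells, since exclusion is not a proven improvement and could remove real biology.

8. If the structures stay rare for as long as you use a slide, collect your forty cells by ordinary sampling.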